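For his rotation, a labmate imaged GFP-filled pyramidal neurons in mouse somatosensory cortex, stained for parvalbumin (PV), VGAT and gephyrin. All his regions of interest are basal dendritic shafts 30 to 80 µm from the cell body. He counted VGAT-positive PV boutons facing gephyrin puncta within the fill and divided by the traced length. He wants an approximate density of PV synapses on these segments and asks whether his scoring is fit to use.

Keep the gephyrin-based scoring and finish the analysis. Requiring gephyrin distorts results when somatic PV synapses are counted or compared with dendritic ones, because it is undetectable at roughly a fifth to a third of those on the soma, against about a tenth on dendrites. Every segment here is dendritic, so that imbalance never enters the result. A modest undercount is acceptable for an approximate density.

He can complete the work in the usual way.

1. Trace each segment in 3D and record its length, choosing segments from the GFP channel alone so that heavily innervated stretches are not favored.
2. Set size and intensity thresholds for each marker against background, applying the same procedure to all stacks.
3. Find PV boutons that touch the shaft and contain VGAT. Touch alone would admit passing axons.
4. Accept a bouton when it faces a gephyrin punctum belonging to the filled dendrite, starting with an edge-to-edge gap of at most 0.15 µm. Inspect orthogonal views to exclude puncta in neighboring cells.
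5. Shift the gephyrin channel and score again to estimate chance appositions, then subtract that estimate.
6. Divide by traced length, and summarize by cell and then by animal.
7. Repeat with somewhat looser and stricter thresholds to check that the estimate is reasonably stable.

His report should give total contacts alongside gephyrin-confirmed ones, state the distance range sampled, and mention that the confirmed density probably runs slightly low. The number describes these basal segments and should be labeled accordingly. His existing stain answers the question he asked, and there is no reason to prepare new tissue.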